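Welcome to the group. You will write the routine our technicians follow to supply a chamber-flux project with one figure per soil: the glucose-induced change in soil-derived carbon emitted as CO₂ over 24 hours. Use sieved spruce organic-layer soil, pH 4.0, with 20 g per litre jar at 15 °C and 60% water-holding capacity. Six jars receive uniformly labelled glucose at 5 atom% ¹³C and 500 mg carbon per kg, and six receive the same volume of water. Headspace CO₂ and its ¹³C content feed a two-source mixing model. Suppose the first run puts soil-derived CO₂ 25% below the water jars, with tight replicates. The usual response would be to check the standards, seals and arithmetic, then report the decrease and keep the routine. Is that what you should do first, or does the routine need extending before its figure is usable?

A 25% decrease is biologically plausible, since microbes given glucose can switch away from soil carbon over a day. Tight replicates would not reveal a shared bias, though, so let me see whether anything could manufacture it.

Could carbon be hiding in solution, or coming from carbonate? At pH 4.0, bicarbonate is negligible and carbonate should be absent, while dissolved CO₂ is a small and similar fraction in both treatments. Could the glucose jars run short of oxygen? Taking your 20 g as dry mass, each receives 10 mg of carbon, whose complete oxidation needs about 0.8 mmol of oxygen out of more than 8 mmol in the jar. That leaves plenty, and the soil is moist without being waterlogged. The water addition is also matched.

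The soil-derived figure is a remainder, so it rests on the isotope values assigned to the sources. At 5 atom% against roughly 1.1 in soil, fractionation or a shift of a few per mil in the soil source is far too small to matter, and uniform labelling removes any bias from which glucose carbons are respired first. A wrongly entered enrichment or poor calibration at high ¹³C could matter, but those are exactly what checking the standards and arithmetic covers.

That leaves interpretation. The decrease might reflect glucose replacing microbial carbon in respiration, with no slowing of organic matter decomposition, and it might reverse after a few days. Either would undermine a claim about carbon storage. Your project, however, asks for soil-derived carbon emitted over 24 hours, and microbial carbon already in the soil counts towards that. Biomass measurements or a longer incubation would not change the figure.

So yes, check the standards, seals and arithmetic first. If they hold, report a 25% decrease in soil-derived CO₂ over 24 hours, with its confidence interval, and keep the routine. I am confident it needs no extension for this purpose.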